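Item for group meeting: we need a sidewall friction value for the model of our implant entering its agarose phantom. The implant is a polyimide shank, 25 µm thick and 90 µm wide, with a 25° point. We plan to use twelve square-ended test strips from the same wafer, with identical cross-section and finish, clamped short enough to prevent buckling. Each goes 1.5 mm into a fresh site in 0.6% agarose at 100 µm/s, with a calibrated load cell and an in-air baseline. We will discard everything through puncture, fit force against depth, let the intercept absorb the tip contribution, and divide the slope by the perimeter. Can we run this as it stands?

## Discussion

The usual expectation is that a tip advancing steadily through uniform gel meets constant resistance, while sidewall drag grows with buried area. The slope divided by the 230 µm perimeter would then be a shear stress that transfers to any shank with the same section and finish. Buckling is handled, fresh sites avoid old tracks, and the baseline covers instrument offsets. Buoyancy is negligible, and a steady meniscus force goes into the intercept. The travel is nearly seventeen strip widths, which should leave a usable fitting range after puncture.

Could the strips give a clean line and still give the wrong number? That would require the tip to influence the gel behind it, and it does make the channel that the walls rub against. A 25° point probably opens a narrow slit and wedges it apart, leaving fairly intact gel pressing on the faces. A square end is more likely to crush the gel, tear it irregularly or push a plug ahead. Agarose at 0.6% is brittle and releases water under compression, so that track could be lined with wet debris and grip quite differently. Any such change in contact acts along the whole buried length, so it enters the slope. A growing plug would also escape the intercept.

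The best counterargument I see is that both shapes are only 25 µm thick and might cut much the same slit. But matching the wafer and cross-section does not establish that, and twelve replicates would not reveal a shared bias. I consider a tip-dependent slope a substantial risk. Which way would it go? A wet, loose track would lower the slope, while material loading up ahead would raise it. Argument takes me no further, but the few measurements available in agarose suggest that square ends read high. They open conical cracks and keep compressing the gel in front, which can steepen the slope tens of times. A 25° point on a 25 µm shank usually runs a straight crack, with little rise in force over such a short insertion.

The square end is therefore what undermines this plan. Letting the intercept absorb the tip is reasonable when the tip cuts at steady force, but these strips would pass off growing compression as sidewall friction.

It does not follow that your implant's friction is negligible. Findings differ between labs, and force on some sharp probes climbs severalfold at greater depths. Its size in your gel remains a guess until you measure it.

I would remake the strips with the implant's 25° point and fit only after the taper is buried. Film a pilot with dye in the crack to confirm that it stays straight, and record force on the way out. Substantial withdrawal force would support friction or adhesion, whereas a steep entry slope with almost none should not go into the model as friction.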